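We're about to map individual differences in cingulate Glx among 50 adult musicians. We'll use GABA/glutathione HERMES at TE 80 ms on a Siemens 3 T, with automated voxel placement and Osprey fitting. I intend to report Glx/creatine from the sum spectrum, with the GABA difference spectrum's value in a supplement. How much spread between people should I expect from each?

Inconsistent positioning would be most people's first concern, but automated placement largely removes it.

You are treating the spread of a fitted quantity as the spread among people. When a weak signal shares its frequencies with others, the fit can contribute variation of its own. That probably affects Glx at this echo time, so your musicians could look more diverse than they are.

Expect a coefficient of variation around 20–25% from the sum and 10–17% from the difference spectrum, against under 10% from short-TE PRESS. Keeping all transients and avoiding subtraction doesn't protect the sum, which also has a lower mean and can correlate with linewidth. Neither edited-scan estimate dependably ranks adults as PRESS does, whatever scaling you apply.

Not every lab finds this pattern, so calculate both coefficients and both linewidth correlations yourself. Since individual differences are your aim, add short-TE PRESS in the same voxel and report that as your main result.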